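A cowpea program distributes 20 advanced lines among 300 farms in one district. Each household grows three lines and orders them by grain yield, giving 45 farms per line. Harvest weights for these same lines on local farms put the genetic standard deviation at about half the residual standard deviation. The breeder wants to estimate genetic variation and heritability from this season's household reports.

Before estimating a variance from ranks, consider how often weaker lines will beat stronger ones. When the genetic standard deviation (SD) reaches about twice the residual SD and replication is limited, such reversals become scarce. The best and worst lines receive huge variances and almost no weight, and the genetic SD comes out too low. More than 100 farms per line may then be necessary.

Here the expected ratio is only 0.5. Reversals will be plentiful, and 45 farms exceed the roughly 30 that generally suffice below a ratio of two. The ordinary two-stage analysis is appropriate.

First, estimate the line means m with a Thurstonian model, using normal errors, a residual variance of one and a reference line set to zero. The inverse of the observed information matrix gives their covariances. Reduce these to one quasi-variance q per line by minimizing Σ[log(qi + qj) − log Var(mi − mj)]² across all pairs. Quasi-variances barely depend on which reference was chosen. As routine checks, graph q against m and confirm that no line always came first or last. A shallow U is expected.

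Second, use restricted maximum likelihood to fit mj = intercept + gj + ej, treating the line effects g as random and weighting by 1/q. Take the square root of the variance of g to obtain the genetic SD in residual SD units. Cullis heritability is 1 − v/(2 × genetic variance), with v the average prediction error variance of differences between pairs of lines. Expect it to be lower than weighing would give, and treat a value under about 0.25 as uncertain and possibly too high.

Because the replication guidelines come from a narrow set of simulated designs, finish by simulating this one at and above the estimated SD. Rank the simulated yields, repeat both stages, and note bias and failed fits. Nothing in this case calls for extra farms or an adjusted estimate.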